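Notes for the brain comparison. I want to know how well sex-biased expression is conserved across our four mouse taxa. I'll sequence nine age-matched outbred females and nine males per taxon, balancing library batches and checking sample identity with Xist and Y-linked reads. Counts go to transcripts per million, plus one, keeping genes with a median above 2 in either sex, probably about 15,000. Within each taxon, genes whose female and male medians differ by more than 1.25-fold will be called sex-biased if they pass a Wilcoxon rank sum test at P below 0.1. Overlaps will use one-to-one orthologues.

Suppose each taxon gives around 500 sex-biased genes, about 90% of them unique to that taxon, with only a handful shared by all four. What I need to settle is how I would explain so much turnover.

The obvious reading is that sex-biased expression evolves rapidly around a small conserved core. But how many genes would pass with no sex difference at all? Testing 15,000 at an uncorrected P below 0.1 admits up to roughly 1,500 per taxon. The fold cutoff removes quiet genes, but noisy ones often pass both filters together, so 500 chance calls is quite plausible.

The overlap fits chance too. If each taxon draws 500 of 15,000 genes at random, a gene has about a 90% probability of missing the other three lists. Only the handful shared by all four stands out, and that probably includes Xist and Y-linked genes.

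I'll shuffle sex labels within taxa and rerun the whole pipeline to get null list sizes and overlaps. Then I'll model counts with false discovery rate control and test sex-by-taxon interactions directly, since missing a cutoff doesn't establish a difference between taxa.

As planned, the result would be no evidence of turnover. It looks like a few conserved genes among mostly false positives.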